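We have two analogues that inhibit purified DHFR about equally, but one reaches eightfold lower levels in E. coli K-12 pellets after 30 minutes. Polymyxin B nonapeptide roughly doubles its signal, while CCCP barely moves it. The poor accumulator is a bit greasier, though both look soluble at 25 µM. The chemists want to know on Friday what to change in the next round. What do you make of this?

My best bet is that the poor accumulator crosses the outer membrane more slowly, so I'd ask for less lipophilic analogues. The nonapeptide result supports that, and greasier compounds often pass through porins less readily. However, it only recovers twofold of an eightfold gap, and it only explains the difference if the good analogue responds less.

Efflux is the next candidate, since AcrAB-TolC favours greasy compounds. A negative CCCP result is weak evidence against this proton-driven pump. It needs a positive control under matched conditions, and even a dose that raises ethidium accumulation may not shift your compound. Collapsing the proton gradient can also reduce uptake. The third possibility is measurement bias, from compound lost during washing, stuck to plastic or poorly extracted.

Before Friday, run both analogues in wild type and an isogenic tolC knockout, with and without nonapeptide, in triplicate. If the gap closes in the knockout, efflux is the main difference. If it persists there but narrows with nonapeptide, entry is limiting. Also spike both into blank pellets before extraction and run cell-free tubes. Unequal recovery calls for a different extraction solvent or low-binding plastic, while spinning through silicone oil avoids wash losses. If instrument time is short, overnight MICs under the same conditions are a useful substitute. Use low-thymidine Mueller-Hinton broth, since thymidine bypasses DHFR inhibition, and include trimethoprim.

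I'd tell the chemists to build on the better accumulator, keep logD at or below its value, and avoid adding size or rotatable bonds. Ask for a few matched pairs with an unhindered primary amine at a solvent-facing position, which often improves E. coli accumulation in rigid, fairly flat molecules, plus a neutral polar version to separate charge from polarity. Those changes are reasonable under either mechanism, though two compounds can't establish lipophilicity as the cause. Recheck DHFR potency and MIC alongside accumulation, because pellet levels include compound that never reaches the cytoplasm.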